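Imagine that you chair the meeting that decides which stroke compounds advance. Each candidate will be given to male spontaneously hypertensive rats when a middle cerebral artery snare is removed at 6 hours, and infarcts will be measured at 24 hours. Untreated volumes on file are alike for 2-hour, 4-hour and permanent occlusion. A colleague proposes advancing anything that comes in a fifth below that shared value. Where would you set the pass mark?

Anchor it to vehicle rats whose snares also come off at 6 hours. Late reflow can push damage beyond permanent occlusion, however flat the earlier results look. Here, anticipate about 1.5 times the permanent volume. A compound that cuts that by a fifth lands at 1.2 times permanent, and your colleague would discard it as harmful. So set the mark at 0.8 times the measured late-release vehicle mean. Keep a permanent group too, and check the overshoot yourselves, because the evidence is modest, covers only the first day, and varies among laboratories.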